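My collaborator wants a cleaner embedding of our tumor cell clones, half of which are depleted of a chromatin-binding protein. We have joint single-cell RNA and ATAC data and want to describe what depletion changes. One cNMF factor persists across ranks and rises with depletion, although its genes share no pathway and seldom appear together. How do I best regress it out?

Regression could remove a real effect, since depletion may be making cells unlike one another. First score pairwise similarity among the factor's heaviest users on its top 20 genes. Next, correlate median clone usage with within-clone scatter in 30 principal components. Then shuffle genes independently 30 times, refit, and score those factors identically. If yours has unusually dissimilar cells and tracks scatter unusually well, check depth-matched data and look for rising ATAC peak entropy. Precedent is thin, so require agreement before calling it a variability axis. A replicate may show this behavior through other genes.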